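Glance at a well-fitting crystal structure, and you may conclude that the ligand is what came out of the bottle. With a quinoline N-oxide, you could be wrong. Its oxygen can shift onto a ring carbon, probably during X-ray exposure, however pure the stock was.

Read a DNA footprinting gel too quickly, and you may call every band in the guanine lane a guanine. But the thymine replacement aminoallyl-dU also breaks under that treatment. Nobody knows why, and its bands can make a sheltered region look exposed.

These mechanisms needn't be related. What recurs is that a step trusted to do one thing does something further to an unusual molecule. Let's take that into synthesis.

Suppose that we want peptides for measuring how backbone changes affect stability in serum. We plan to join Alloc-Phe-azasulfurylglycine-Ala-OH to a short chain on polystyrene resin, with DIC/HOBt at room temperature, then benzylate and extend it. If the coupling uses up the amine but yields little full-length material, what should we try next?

You may want to heat it. But ask first what else the conditions could be changing, since a side reaction drains the intended product into its relatives. In place of the beam or the footprinting reagent we have acid activation, and our unusual molecule contains NH-NH-SO2. This particular fragment can come apart, leaving mostly Alloc-Phe on the chain. Call that sluggish coupling, and you'll waste more fragment on amines that are already gone.

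The gel reader can relabel bands, but we must prevent the damage. The probable culprit is deprotonation of the sulfonyl-bound hydrazide nitrogen, and blocking it with Fmoc lets the tripeptide couple whole. Go back to the tert-butyl ester and use 1.2 equivalents of Fmoc-OSu with 1.4 of sodium carbonate. Expose the acid with TFA, couple to fresh resin, and cap. Two 30-minute piperidine treatments then free the nitrogen for benzylation, while Alloc keeps the N-terminus covered.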